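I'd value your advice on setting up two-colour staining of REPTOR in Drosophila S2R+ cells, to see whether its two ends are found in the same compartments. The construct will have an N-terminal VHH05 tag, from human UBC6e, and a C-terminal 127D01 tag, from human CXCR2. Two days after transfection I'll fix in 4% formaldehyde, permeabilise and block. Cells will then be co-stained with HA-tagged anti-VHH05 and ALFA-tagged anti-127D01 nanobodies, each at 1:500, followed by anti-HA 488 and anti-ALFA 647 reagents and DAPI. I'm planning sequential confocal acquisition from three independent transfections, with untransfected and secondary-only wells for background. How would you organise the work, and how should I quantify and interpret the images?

The first consideration is whether each colour reports only its own end. The two nanobodies recognise unrelated peptides, and their HA and ALFA handles are distinct. Cross-reaction with fly proteins would have to rival an overexpressed construct to mislead, which is unlikely for these human-derived epitopes and would show in untransfected cells given the full stain. Sequential acquisition of 488 and 647 makes bleed-through negligible, and omitting each nanobody in turn confirms channel specificity.

Overexpression or culture stress could shift REPTOR's distribution, since TOR inhibition drives it into the nucleus. This should move both ends of an intact protein together, so it matters little for the comparison. Using well-fed cultures and moderately expressing cells is sufficient.

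The plan can therefore proceed as designed. Stain controls alongside each transfection, keep acquisition settings fixed and unsaturated, and select cells by signal in either channel. Segment nuclei with DAPI, outline the cytoplasm, subtract background, and calculate each channel's nuclear-to-cytoplasmic ratio per cell, for roughly 30 to 50 cells per transfection. Plot the paired ratios and summarise by transfection, with within-cell Pearson correlation as support. Raw brightness should not be compared between colours, because detection efficiencies differ.

The likeliest result is closely overlapping signals, mainly cytoplasmic in fed cells. Matching ratios mean that both ends occupy the same compartments, although they do not prove that the ends remain joined. A reproducible mismatch would justify a western blot for both tags to test for cleavage.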